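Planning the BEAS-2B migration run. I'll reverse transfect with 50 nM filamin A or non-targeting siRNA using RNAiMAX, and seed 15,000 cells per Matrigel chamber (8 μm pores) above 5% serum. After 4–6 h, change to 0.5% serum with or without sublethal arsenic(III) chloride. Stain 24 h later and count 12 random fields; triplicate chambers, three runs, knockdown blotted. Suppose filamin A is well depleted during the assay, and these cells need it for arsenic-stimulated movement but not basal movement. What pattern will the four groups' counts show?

I first wonder whether the transfection itself could slow these cells enough to imitate a filamin A effect. RNAiMAX and 50 nM siRNA can cause some stress, but all four groups receive both, so that burden is shared. It would have to suppress movement almost completely, or abolish the arsenic response in the non-targeting cells too, to hide the pattern. That is unlikely with a routine transfection and a medium change after a few hours. It might lower every count somewhat, but it would not selectively remove stimulation in the filamin A group.

I also consider the 4–6 hours above 5% serum before arsenic arrives. Cells crossing then would add an arsenic-independent background and dilute the fold increase. However, freshly seeded cells must first attach and work through Matrigel, so few should cross in that window compared with the following 24 hours. Since filamin A is well depleted during the assay, residual protein should not preserve much of the response either.

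I therefore expect one high group and three similar, lower ones. Non-targeting cells without arsenic will set the baseline, and non-targeting cells with arsenic will give clearly higher counts. Filamin A-depleted cells without arsenic will sit near baseline, and with arsenic they will stay at or only slightly above it. The key comparison is the siRNA-by-arsenic interaction: arsenic raises counts in the controls, and that rise is largely lost after knockdown. Because the membrane is coated, these counts strictly measure invasion through Matrigel.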